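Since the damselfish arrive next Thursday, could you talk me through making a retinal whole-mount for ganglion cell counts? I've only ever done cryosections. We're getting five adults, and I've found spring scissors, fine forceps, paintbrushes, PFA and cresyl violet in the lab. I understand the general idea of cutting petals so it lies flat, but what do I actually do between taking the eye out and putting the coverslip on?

The aim is a clean retina, dried ganglion cell side up. You'll also need PBS, gelatin-coated slides, ethanol, xylene and DPX. Practise on one eye first.

1. Dark-adapt the fish for an hour or two before euthanasia, which helps the pigment epithelium separate.
2. Nick the dorsal margin for orientation, remove the eye, and cut away the cornea and lens.
3. Fix in 4% PFA for about an hour, then rinse in PBS.
4. Under PBS, extend the nick into the retina, peel off the sclera and choroid, and cut the optic nerve.
5. Brush off the pigment and remove all the vitreous you can without scraping the cell layer, since it blocks staining. Recheck the centre and horizontal meridian, where it can cling hardest. Bleach stubborn pigment in 3% hydrogen peroxide in PBS, then wash.
6. Make four or five radial cuts, float the retina onto a slide with its concave side up, and flatten it with a brush.
7. Photograph with a scale, dry overnight, and photograph again to measure shrinkage.
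8. Rehydrate and stain in 0.1% cresyl violet for 10 to 15 minutes, ideally at 37°C.
9. Rinse, then pass through 70%, 95% and 100% ethanol, checking that cells stay purple as the background clears. Clear in xylene and coverslip with DPX.

Before counting, check that the centre and meridian stain as well as the periphery. Faint patches hide cells and can make a dense streak look broken and sparse, so if they cover the likely peak, prepare another retina.

Displaced amacrine cells stain too, so decide beforehand whether to exclude them or report all neurons in the layer.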